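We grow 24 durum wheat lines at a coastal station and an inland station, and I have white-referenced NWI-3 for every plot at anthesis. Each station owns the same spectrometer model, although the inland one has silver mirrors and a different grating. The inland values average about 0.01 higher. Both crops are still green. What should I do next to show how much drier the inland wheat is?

Take both spectrometers to one field first. Unlike optics can leave an index offset after white referencing, and a mere 2% error in R970/R880 would explain your whole gap. Such offsets are poorly characterized, so determine yours directly.

Read identical plots simultaneously, from wettest to driest, with matched viewing geometry and one panel. Find the coastal unit's value minus the inland unit's for each. Add the mean difference to your inland data, or use Deming regression if it varies with wetness. Claim only a station difference that survives this correction and exceeds the combined uncertainty.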